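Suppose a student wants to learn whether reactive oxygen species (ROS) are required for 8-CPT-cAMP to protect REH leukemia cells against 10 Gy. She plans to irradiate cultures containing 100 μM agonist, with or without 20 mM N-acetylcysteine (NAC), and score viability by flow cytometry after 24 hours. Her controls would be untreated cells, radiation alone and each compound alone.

**Why would her result mislead her?** NAC plus 8-CPT-cAMP kills from a third to most REH cells within a day, even unirradiated. This mimics lost protection.

**Which control reveals such toxicity?** She needs unirradiated cells given scavenger and agonist together, because either compound alone misses it.

**What should she run instead?** She should substitute 100 μM ascorbate, which eliminates the extra death, and include that combined control. She should then measure ROS with CellROX Green two hours after irradiation and, if ascorbate lowers it, compare protection with and without ascorbate.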